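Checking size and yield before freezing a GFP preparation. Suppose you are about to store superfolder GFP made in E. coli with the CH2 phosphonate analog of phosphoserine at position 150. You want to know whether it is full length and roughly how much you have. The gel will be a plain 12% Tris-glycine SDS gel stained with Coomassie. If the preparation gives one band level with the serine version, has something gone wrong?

No. One band at the usual position is the expected result.

This protein does run unusually on 8% Wako Phos-tag gels. There, the analog form lags far behind both the serine and phosphoserine forms, and incorporation can be read from the high band after a short run. That shift depends on interaction with the Phos-tag gel. Yours is a plain SDS gel, on which the shift disappears, so check size and yield in the normal way.

1. Mix the preparation with reducing SDS sample buffer and heat it at 95 °C for five minutes. Fully denatured GFP gives a dependable comparison with the size markers.
2. Load two or three dilutions, a molecular weight ladder, and several known amounts of the serine version with the same tags. These known amounts serve as both a position reference and a staining calibration.
3. Run at your usual settings until the dye front nears the bottom. There is no analog band to catch by stopping at a special time.
4. Stain, destain and image the gel without saturating the bands.
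5. Compare positions. Full-length GFP should lie near 27 kDa, plus the mass of any tags, level with the serine version. A much smaller band could be a degradation product or protein that terminated at the amber codon, so leave it out of the yield.
6. Subtract the background and plot band intensity against mass for the known amounts. Read off a sample dilution that falls in the linear range.
7. Divide that mass by the volume of original preparation loaded in the lane. Multiply the resulting concentration by the total preparation volume to get the yield.

Record the number as total full-length GFP, since this band includes molecules with and without the analog. If the band has the right size and the amount meets your needs, aliquot the preparation and freeze it.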